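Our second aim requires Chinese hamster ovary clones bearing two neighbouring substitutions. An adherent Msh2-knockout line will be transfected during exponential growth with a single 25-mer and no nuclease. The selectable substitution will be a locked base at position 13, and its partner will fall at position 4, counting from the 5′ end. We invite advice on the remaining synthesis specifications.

Referee's comment: The partner occupies an outlying part of the donor that is dispensable for survival. Such regions can be pruned away without any sign on the selection plate. Mouse stem cells appear to do this by cutting inside the 5′ arm. If hamster cells do too, most resistant clones will be single mutants, even with a shielded terminus.

I recommend three consecutive phosphorothioate linkages beginning at the outer substitution and extending towards the selected one. Here those are 4–5, 5–6 and 6–7. Keep the other linkages as phosphodiesters, and leave no gap, since an exposed bond beside the substitution probably still allows its loss. Both the species and this position go beyond the evidence. The applicants should therefore compare protected and unprotected oligos for colony yield and joint retention, and size their screen from those measurements.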